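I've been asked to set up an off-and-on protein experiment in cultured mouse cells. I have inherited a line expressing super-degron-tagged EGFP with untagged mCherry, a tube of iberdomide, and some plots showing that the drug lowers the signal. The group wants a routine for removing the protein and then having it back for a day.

My instinct is to compensate for mouse cereblon with plenty of drug and trust the rinses. But I need the return as much as the loss, and the dose governs that. At 100 nM to 1 μM, I should expect an encouraging rise 3 h after washing and another decline by 6 h. Washing again at 2 h is unlikely to save me. Perhaps the cells retain drug, though that isn't established.

What would I sacrifice at 10 nM? I'd lose very little speed, and only about a seventh of the signal would remain after 6 h. In exchange, I'd get around 70% of baseline back within 3 h and keep it overnight.

So I'll centre on 10 nM, bracket it with 1, 3 and 30, and wash out every dose. I need washed vehicle wells and continuously treated wells too. I'll read before dosing and 0, 3, 6 and 24 h after washing, expressing (EGFP − background)/mCherry relative to vehicle. I'll keep the smallest adequate dose whose early recovery holds, and I won't promise anyone full restoration.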